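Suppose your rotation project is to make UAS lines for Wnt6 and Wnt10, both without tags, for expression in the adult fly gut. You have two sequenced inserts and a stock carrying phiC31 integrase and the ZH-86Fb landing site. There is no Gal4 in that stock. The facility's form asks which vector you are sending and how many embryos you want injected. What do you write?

A UAS promoter is never guaranteed to be silent. Basal hsp70 activity is probably why untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can kill driverless larvae and pupae. You could inject thousands, dilute the plasmid, lower the temperature and still have no line. So write down a backbone with a gypsy insulator on each side of the cassette. Labs disagree, since some obtain functional Wg lines without insulators, so test yours. Request the customary 200 to 300 embryos, include a harmless control, and scale up only if survival is normal.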